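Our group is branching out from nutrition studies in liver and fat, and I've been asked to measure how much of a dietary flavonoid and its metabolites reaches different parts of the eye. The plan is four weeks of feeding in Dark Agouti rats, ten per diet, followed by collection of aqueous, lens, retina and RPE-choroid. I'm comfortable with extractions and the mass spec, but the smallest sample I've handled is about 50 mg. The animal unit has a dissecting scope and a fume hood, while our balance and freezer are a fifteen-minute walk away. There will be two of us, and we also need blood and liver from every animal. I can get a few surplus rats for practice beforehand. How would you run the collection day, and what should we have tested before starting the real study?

I'd dissect fresh in the animal unit, freeze everything on dry ice there, and weigh later. Bring labelled, preweighed tubes. One person handles euthanasia, blood and liver while the other does all the eyes. Allow 20 to 30 minutes per rat, alternate diets, and standardise time since feeding, because many flavonoids clear within hours. Several balanced mornings are better than one long day.

Under terminal anaesthesia, take cardiac blood into EDTA and confirm death. Sample aqueous through the cornea with a 30 gauge insulin syringe while the eyes are in place, to avoid collapse, then remove them immediately. On a chilled dish, cut behind the limbus, lift out the lens, peel away the retina and scrape RPE-choroid from the sclera, cleaning tools between tissues. Keep the waiting eye cold, and avoid soaking dissected tissues, which leaches analyte. Bring a small centrifuge for plasma, and store everything at minus 80 °C.

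Per eye, expect roughly 5 to 15 µL of aqueous, 30 to 50 mg of lens, 10 to 20 mg of retina and a few milligrams of RPE-choroid. I'd pool both eyes per rat. Use a balance reading to 0.01 mg and wipe off condensation, or normalise RPE-choroid to protein if weights prove erratic.

Use the surplus rats to rehearse the timing and obtain blank matrix. Start with 100 to 200 µL of cold, acidified 80% methanol containing internal standard and ascorbic acid, scaling up for lens. Test recovery, matrix effects and stability over your longest bench delay, especially in pigmented RPE-choroid. Glucuronides and sulfates will probably dominate, so measure them directly where standards exist, or compare extracts with and without enzymatic hydrolysis.

Most importantly, feed two or three practice rats the test diet to confirm you can detect anything. If retinal levels are only a few percent of plasma, residual blood could explain them, so add saline perfusion for every study animal. Check the control diet too, since soy and alfalfa contribute flavonoids.

If pilot levels are far higher in RPE-choroid than retina, clinging pigment could inflate the retinal result. Fixing the whole eye in 10% neutral buffered formalin for 90 minutes at room temperature gives cleaner separation. Flavonoids and their conjugates may react or degrade, though, so first compare fixed and fresh posterior eyecups from the same fed rats.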